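When does a weak signal say more about the conditions than the sample? The repair enzyme APE1 readily cuts DNA where a base is missing, but in standard buffer it barely touches such sites carrying a peptide. With less magnesium and slight acidity it cuts them slowly, for unknown reasons.

Likewise, the enzyme used to tag accessible DNA gives better promoter signal in unfixed nuclei at 37°C, but in formaldehyde-fixed nuclei at 55°C, possibly because crosslinks protect against heat. In each case, a modified material is underrated under conditions chosen for the original.

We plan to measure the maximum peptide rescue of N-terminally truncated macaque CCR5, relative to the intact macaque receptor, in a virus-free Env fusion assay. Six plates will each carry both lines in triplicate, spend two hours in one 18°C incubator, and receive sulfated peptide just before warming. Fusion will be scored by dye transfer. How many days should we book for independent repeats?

Before counting days, notice that sharing a plate commits both receptors to one temperature. The truncated receptor corresponds to the altered DNA or fixed nuclei, and may be handicapped in every repeat. Replication would then give a precise underestimate.

With human CCR5, the truncated form engages poorly at 18°C. Its slow engagement also appears to require bound peptide, so correcting temperature alone is insufficient. For the macaque receptor, both points are suspicions that need a pilot.

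Book that first, with separate plates and two incubators. Find each receptor's warmest fusion-free temperature, including peptide with the truncated one, and start near 27°C for truncated and 18°C for intact. Add 200 μM peptide at mixing, hold for two hours, and warm to 37°C for two more. Include late-peptide wells, which should fuse less if the suspicion holds. Then set the number of repeats from the variability under the schedule you adopt.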